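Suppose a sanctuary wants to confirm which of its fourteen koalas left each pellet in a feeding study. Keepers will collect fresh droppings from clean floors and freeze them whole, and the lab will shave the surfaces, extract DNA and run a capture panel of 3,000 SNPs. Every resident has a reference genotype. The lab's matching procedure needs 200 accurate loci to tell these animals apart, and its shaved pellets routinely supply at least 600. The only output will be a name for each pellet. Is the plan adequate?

You should always think twice when you see koala pellets going into a freezer untreated. Freezing and later shaving ordinarily leaves about two thirds of a targeted SNP panel uncalled. If you instead shake a fresh pellet in lysis buffer, take it out and immediately freeze the liquid for extraction, you lose only about a sixth, which is close to what tissue gives. When your question is limited by the number of loci, that difference can decide whether you get an answer.

Now look at what this sanctuary needs. It wants a name, and a name takes 200 accurate loci. Even its poorer samples provide three times that number. A great deal of the panel will be blank, but filling those blanks would attach the same name to the same pellet. Meanwhile, the keepers would have to handle buffer and learn a new routine for no change in the result.

So the plan is adequate. Freeze the pellets, shave them and match them to the residents as usual.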